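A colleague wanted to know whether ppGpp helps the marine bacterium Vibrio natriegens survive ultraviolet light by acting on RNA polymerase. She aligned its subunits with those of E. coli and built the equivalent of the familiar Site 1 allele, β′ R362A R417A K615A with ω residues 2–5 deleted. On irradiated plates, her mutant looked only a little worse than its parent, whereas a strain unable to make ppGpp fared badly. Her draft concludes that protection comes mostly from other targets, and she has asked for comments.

The conclusion requires that her mutant no longer binds ppGpp, and she has not shown this. The allele she copied was designed from low-resolution structures. It mainly removes phosphate contacts and leaves most of the guanine pocket intact. In E. coli it causes mild damage sensitivity, whereas disrupting the pocket nearly reproduces the ppGpp-null phenotype. Residual binding is a plausible but unconfirmed explanation, and whether the same holds in her organism needs testing. I recommend these steps.

1. Use the E. coli elongation complex structure to sort contacts into base, sugar and phosphate groups, and check their conservation.

2. Build the equivalent of β′ K615A I619A D622A Q623A, keeping ω intact. This is the most important change. It removes guanine packing by I619, recognition by D622 and Q623, and a backbone contact by K615.

3. Titrate purified elongation complexes from the parent and both mutants against 0.1 µM radiolabeled ppGpp, and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. The E. coli wild-type Kd is roughly 17 µM, but precipitation above 12.5 µM makes estimates approximate. A useful mutant should bind too weakly to fit.

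4. Repeat the survival assay across doses, including the ppGpp-null strain. Count colonies if a fold difference is needed.

5. Put the pocket mutation into the null background and use doses that leave survivors. Sensitivity should not increase. This control matters because the substitutions themselves can speed elongation and reduce pausing.

6. Check that ppGpp no longer enhances pausing in single-round transcription, while growth without amino acids and starvation-induced rRNA repression persist. An equivalent of the Site 2 mutant, β′ N680A K681A, should have impaired starvation responses but normal damage survival.

7. Measure lesion removal within 40 minutes of irradiation, since E. coli mutants largely catch up by an hour.

Until binding is tested, her plates cannot establish that Site 1 is a minor route.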